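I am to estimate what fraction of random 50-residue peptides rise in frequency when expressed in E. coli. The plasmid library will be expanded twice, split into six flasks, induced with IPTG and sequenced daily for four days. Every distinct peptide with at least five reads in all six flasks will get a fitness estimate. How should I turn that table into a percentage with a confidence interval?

An interval assumes that each row is a separate draw, but these rows will come from material that has been copied many times. Imperfect copying produces descendants that get their own labels while mostly behaving like their ancestor. Counting them all records one event over and over.

Here the ancestors are the original clones, and expansion can surround one with mutants a residue or two away. These are real plasmids, present before the split, so they can pass five reads in every flask. One family can supply a fifth of the table. If it wins, my percentage will be too high, and if it loses, too low. Either way, my interval will be too narrow.

So I need to count families. I'll compute pairwise mismatches, including the constant flanks, expecting about 47 between unrelated peptides. Then I'll run single-linkage clustering over a range of cutoffs and pick one where membership is stable. Each family will be represented by the member with the smallest standard error for fitness, whether or not it is the fittest. I'll report both totals, divide significantly rising representatives by the number of detectable families, and base the interval on those counts.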